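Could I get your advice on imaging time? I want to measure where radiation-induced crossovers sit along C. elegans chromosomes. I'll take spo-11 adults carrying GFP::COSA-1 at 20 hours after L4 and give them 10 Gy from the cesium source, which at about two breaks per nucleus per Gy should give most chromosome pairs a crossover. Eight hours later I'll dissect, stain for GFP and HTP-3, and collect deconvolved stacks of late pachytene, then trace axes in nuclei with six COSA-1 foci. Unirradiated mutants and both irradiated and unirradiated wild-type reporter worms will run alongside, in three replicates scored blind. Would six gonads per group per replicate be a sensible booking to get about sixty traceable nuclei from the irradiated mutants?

Six gonads should be enough. At your estimated break yield, 10 Gy gives about twenty breaks per nucleus, or 3.3 per chromosome pair. If they fall randomly, about 96% of pairs receive at least one, and about 80% of nuclei have a break on all six. Worms convert scarce breaks into crossovers efficiently, while interference usually limits each pair to one, so six-focus nuclei should be common. Selecting them is therefore unlikely to leave you with an odd minority.

Timing could matter, because nuclei already in late pachytene when irradiated may have lost the ability to turn new breaks into crossovers. Over eight hours, though, nuclei advance roughly eight rows, so much of the region you image should have been in mid pachytene at exposure. The most proximal rows may show fewer foci, but your six-focus criterion handles that. Occasional COSA-1 foci in spo-11 mutants are also unlikely to mimic one focus on each of six axes, and your unirradiated mutants will show that background.

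Tracing will probably cost you the most nuclei, since axes that touch or run along the optical axis can be ambiguous even after deconvolution. Still, sixty nuclei from eighteen gonads requires only three or four per gonad. If each offers twenty-five late pachytene nuclei, 60% have six foci and a third of those are traceable, you would get about ninety. Those figures are planning guesses, with traceability the least certain, but they leave room to lose several gonads to damage or weak staining.

Book the six gonads per group per replicate, seventy-two across the four groups, and run the experiment as you describe. You can reasonably expect your sixty irradiated mutant nuclei from the three replicates combined, giving about 360 crossover positions.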